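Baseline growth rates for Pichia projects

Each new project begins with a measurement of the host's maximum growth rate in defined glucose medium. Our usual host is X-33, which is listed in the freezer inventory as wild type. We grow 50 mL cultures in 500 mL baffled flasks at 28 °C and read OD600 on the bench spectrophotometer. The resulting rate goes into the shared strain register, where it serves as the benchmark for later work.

1. Thaw Y-11430 (CBS7435) if the benchmark must represent wild type. X-33 carries more than 70 background mutations from GS115, which no supplement reverses.

2. Give X-33 40 mg/L filter-sterilized L-histidine from the preculture onward. Its His4 has a C557G defect, so an unsupplemented culture grows slowly and understates the maximum.

3. Make the base medium with 5 g/L glucose, 13.4 g/L yeast nitrogen base (with ammonium sulfate, without amino acids), 0.4 mg/L biotin and 100 mM potassium phosphate at pH 6.0. Raise histidine in proportion if you raise glucose, because denser cultures can use it up.

4. Include replicate flasks with no histidine and with twice the dose. The penalty is only loosely characterized, so we check it under our own conditions.

5. Read OD every hour and calculate µ as the exponential-phase slope of ln(OD) against time. Frequent readings distinguish slow growth from a long lag.

6. Increase the dose until doubling it leaves µ unchanged, which shows that supply is sufficient.

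7. Register the strain and dose beside the rate, so that others can match your conditions.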